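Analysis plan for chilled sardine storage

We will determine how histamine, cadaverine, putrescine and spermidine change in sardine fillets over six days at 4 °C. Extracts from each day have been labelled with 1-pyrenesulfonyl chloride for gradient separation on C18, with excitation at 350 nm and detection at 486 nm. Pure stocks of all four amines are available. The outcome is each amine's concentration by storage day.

Histamine will be quantified from its summed peak areas in both calibrants and fillets. Unlike linear polyamines, which give single peaks, it can yield three well separated, excimer-emitting products sharing one doubly labelled mass. With only one integrated, shifting proportions could mimic a storage effect.

Because this behaviour is sparsely documented, we will first run histamine by itself against a reagent blank, accepting peaks anywhere in the gradient that rise with concentration and show excimer emission. The product just after cadaverine must be separated from it at a resolution of at least 1.5, to avoid overstating cadaverine.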